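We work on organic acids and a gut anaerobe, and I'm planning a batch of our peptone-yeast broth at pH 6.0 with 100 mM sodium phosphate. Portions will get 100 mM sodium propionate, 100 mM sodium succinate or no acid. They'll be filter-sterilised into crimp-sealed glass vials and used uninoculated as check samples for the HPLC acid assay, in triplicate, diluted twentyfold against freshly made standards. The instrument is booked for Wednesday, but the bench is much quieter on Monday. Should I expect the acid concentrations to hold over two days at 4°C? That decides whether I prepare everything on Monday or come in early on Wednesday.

On Monday a propionate or succinate molecule dissolves in rich broth, passes through a filter and settles into a glass vial. Could it be lost on the way? These small, mostly charged molecules have little affinity for ordinary sterilising membranes or glass, and at 100 mM any trace binding would be negligible.

Could something consume it while it waits? The broth would support microbes, but it is filter-sterilised, sealed, uninoculated and cold. Peptone and yeast extract should supply no meaningful enzyme activity, and neither acid reacts appreciably with the other ingredients under such mild conditions. Oxygen that would trouble your anaerobe does not readily oxidise either compound.

Escape into the headspace is worth considering for propionate. With a pKa near 4.9, only about 7% is in the volatile, protonated form at pH 6.0, and even that strongly prefers water. The crimp seal and low temperature make the loss trivial, while succinate is effectively nonvolatile.

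What happens as the vial cools? Concentrated sodium phosphate can crystallise in a refrigerator, but the culprit is the dibasic salt. At pH 6.0 most of your phosphate is in the much more soluble monobasic form, so crystals are unlikely even with the added sodium. Sodium propionate and succinate are both far below their solubility limits, and the broth contains too little calcium to remove a meaningful share of the succinate. The small pH shift on cooling does not alter the total amount of either acid.

On Wednesday the twentyfold dilution brings each to about 5 mM for comparison with fresh standards. Any acid or overlapping peak contributed by the broth will appear in the no-acid portion, and would be there whichever day you prepared it.

I would expect the concentrations to hold well within the assay's precision. Prepare everything on Monday and refrigerate it, leaving the dilutions and fresh standards for Wednesday as planned.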